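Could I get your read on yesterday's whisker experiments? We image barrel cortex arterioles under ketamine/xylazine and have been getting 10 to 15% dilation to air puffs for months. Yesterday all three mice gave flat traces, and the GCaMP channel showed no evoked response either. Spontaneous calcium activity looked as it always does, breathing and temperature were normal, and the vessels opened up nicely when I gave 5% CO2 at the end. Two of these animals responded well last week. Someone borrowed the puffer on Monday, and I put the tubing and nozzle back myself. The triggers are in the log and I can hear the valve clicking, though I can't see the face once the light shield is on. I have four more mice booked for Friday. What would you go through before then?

My best bet is that the puff isn't reaching the whiskers. Normal spontaneous activity and CO2 dilation suggest healthy preparations, and a clicking valve doesn't prove that air is coming out.

With the shield off, run your usual protocol at a wisp of tissue placed where the whiskers sit, then check in this order:

- If it barely moves, check the supply, regulator and pulse duration, which the borrower may have changed, then look for leaks, kinks or the wrong valve port. About 20 to 30 psi is a common starting point, depending on the nozzle.
- If the puff is good, check the aim. Put the nozzle 5 to 10 mm from the whiskers contralateral to the window, pointing away from the eye.
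- If everything works uncovered, see whether the shield shifts the nozzle or pinches the tubing. An infrared camera inside will show you.

On Friday, confirm whisker deflection and an evoked GCaMP response in the first mouse before starting the others. If it's flat, stroke the whiskers with a brush. A response points back to the puffer, and a piezo could save the session. If brushing fails too, check your barrel location and anaesthetic depth, especially with a new drug batch.

Once it works, mark the nozzle position and photograph the settings before anyone borrows it again.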